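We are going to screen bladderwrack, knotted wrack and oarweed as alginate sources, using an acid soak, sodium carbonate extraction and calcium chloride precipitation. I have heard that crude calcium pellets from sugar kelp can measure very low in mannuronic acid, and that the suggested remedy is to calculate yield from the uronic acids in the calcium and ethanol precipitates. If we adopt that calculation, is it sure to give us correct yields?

No. It is the sensible first resort when weighing fails, but it comes without a guarantee, and you may not need it. Sugar kelp extracted in 0.01 M acid or alkali gives pellets with about 5% mannuronic acid or less and more fucose than that, while some alginate stays behind until ethanol is added. Those weights very likely run high. Your species and carbonate extraction could behave differently, so check each seaweed once.

Prepare triplicate pellets and wash half of each. Record dry mass and ash, and assay pellets and supernatants for fucose and both uronic acids. Put a known alginate through the same hydrolysis to estimate recovery.

Where pellets stay poor in alginate or uronic acids stay dissolved, try adding the yields of the two precipitates. Each percentage is 100 × precipitate dry mass × recovery-corrected mass fraction of mannuronic plus guluronic acid × 0.907 ÷ dry seaweed mass.

Where the washed pellet is almost entirely calcium alginate and little remains in solution, skip routine sugar analysis and screen by washing and weighing.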